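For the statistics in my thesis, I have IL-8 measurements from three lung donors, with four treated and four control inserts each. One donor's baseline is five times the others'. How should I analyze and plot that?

Analyze log-transformed IL-8 with donor as the experimental unit, so n = 3. The four inserts are technical replicates. A fivefold baseline difference is ordinary for primary lung cells, so keep that donor. Working in logs lets you compare fold changes regardless of where each donor starts.

- Take log2 of each insert's concentration, then average the four values for each donor and condition.
- Subtract control from treated within each donor, and test the three differences against zero. This is a paired t-test with two degrees of freedom.
- Back-transform the mean difference and its 95% confidence interval (the mean plus or minus 4.30 standard errors) to report a geometric mean fold change, alongside each donor's own value and the exact p-value.

For the figure, I'd use two panels. In the first, plot concentrations on a log axis, with inserts as small, faint points colored by donor and a line joining each donor's control and treated geometric means. Parallel lines indicate a consistent fold response. In the second, show the three fold changes with their geometric mean and confidence interval, plus a reference line at 1.

A mixed model with random effects for donor and donor-by-treatment is useful if inserts are missing, but gives essentially the same answer for balanced data. Avoid treating the inserts as 12 versus 12, which overstates your evidence, and skip the Wilcoxon test, which cannot give a two-sided p below 0.25 with three pairs.

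Before running anything, check that the high donor's readings fall within the standard curve, and reassay at a greater dilution if they don't, since saturation can hide a response.

Expect a wide interval. If all three donors move the same way but p exceeds 0.05, describe a consistent direction with an uncertain size. If you can do more experiments, extra donors will help far more than extra inserts.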